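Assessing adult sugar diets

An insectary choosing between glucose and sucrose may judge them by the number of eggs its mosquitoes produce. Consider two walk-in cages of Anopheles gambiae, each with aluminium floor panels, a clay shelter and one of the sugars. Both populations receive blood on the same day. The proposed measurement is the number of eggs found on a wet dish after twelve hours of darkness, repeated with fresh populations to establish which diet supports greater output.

Illuminate each egg dish dimly from dusk to morning, and stand it close to the shelter. Although these mosquitoes lay at night, complete darkness in a large cage often leaves eggs scattered over a reflective floor. The likely explanation is that metal resembles water, while the dish occupies well under one percent of the floor. An apparent effect of diet could then be a difference in where eggs were laid. Dark backing cards may offer little contrast without light, and general twilight does not distinguish the dish.

Prepare the dishes two to three days after blood feeding. Each consists of a Petri dish about 16 cm wide holding a saturated sponge, or cotton wool, beneath filter paper. One can serve several hundred adults in 16 m³. Install it before dusk and adjust a cool lamp until the dish is just picked out, with little light reaching the aluminium. The room lights follow their usual schedule, so the lamp needs a supply that stays live overnight. Next morning, retrieve the dish, extinguish the lamp and examine the floor.

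Calibrate the arrangement before comparing sugars. Rotate through several intensities, including an unlit control, on comparable collections. Count eggs in marked, previously cleaned floor patches, and multiply their number per square metre by the floor area to obtain F. With D eggs on the dish, the capture fraction is D/(D + F). Select the weakest light that gives a high value and use it for both diets. Also score about 200 eggs for hatching after three days, bearing in mind that about 85–90% is attainable in an established colony.

Local calibration is needed because the practice has a narrow basis in experience, and neither its mechanism nor an ideal colour or brightness is established. Matte floor covering is a reasonable fallback, though its relative effectiveness is unknown.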